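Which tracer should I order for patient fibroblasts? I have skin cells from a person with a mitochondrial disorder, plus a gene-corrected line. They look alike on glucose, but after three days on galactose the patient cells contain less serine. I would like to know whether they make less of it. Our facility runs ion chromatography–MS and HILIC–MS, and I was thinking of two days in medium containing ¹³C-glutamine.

**Best answer:** Order [U-¹³C₆]glucose, even though your cells grow on galactose. Glutamine puts little label into 3-phosphoglycerate (3-PG), the precursor of serine, even over days, and galactose enters glycolysis slowly. A few minutes of glucose labels 3-PG well, and a defect built up over days can outlast that exposure.

Grow both lines on unlabeled galactose for your usual three days. Spike a little concentrated tracer into the existing medium without washing, using the lowest dose that labels 3-PG well in a pilot. Quench separate triplicate wells at 10 and 30 minutes.

Measure 3-PG and phosphoserine by ion chromatography–MS and serine by HILIC–MS. After natural-abundance correction, divide M+3 by the sum of M+0 through M+3. If 3-PG labeling is substantial and similar in both lines, lower phosphoserine and serine labeling in the patient cells points to a block downstream of 3-PG.

The method has had little validation and could miss a defect that glucose reverses quickly, so also check unpulsed wells for accumulated 3-PG and depleted products.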